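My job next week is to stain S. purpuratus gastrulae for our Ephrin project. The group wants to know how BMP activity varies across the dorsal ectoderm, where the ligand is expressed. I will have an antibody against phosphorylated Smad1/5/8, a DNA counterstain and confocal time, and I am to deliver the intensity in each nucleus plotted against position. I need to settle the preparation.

Most people would reach for routine buffered formaldehyde, and I should think about whether this tissue gives me any reason not to. It would if I were locating Ephrin on the cells. Most of that staining sits on basal cytonemes when embryos are fixed in PEM to stabilize the cytoskeleton, and the limited evidence is that routine fixation misses those threads while the tissue still looks properly labeled.

But Ephrin is only the project's subject. My antibody detects a transcription factor, and every number I deliver comes from inside a nucleus. Whether ordinary fixation breaks the threads or merely makes their ligand undetectable is unsettled, and neither would alter a nuclear measurement. I gain nothing for this plot by seeing into the blastocoel.

I will therefore outline nuclei from the DNA channel, hold the acquisition settings constant, avoid saturation and record each nucleus's signal and position. The embryos go into our usual formaldehyde, followed by the usual washes, block and stain.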